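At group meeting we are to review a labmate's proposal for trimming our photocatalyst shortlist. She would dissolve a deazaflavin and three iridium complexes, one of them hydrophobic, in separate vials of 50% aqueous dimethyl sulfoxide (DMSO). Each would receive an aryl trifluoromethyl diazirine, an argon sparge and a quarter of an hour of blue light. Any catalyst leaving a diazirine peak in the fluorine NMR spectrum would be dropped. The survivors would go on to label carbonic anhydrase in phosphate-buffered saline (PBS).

**Review.** This cutoff could discard a catalyst well suited to the job. There is a deazaflavin that leaves a little of this probe type after 15 minutes in 50% DMSO but clears it in around 5 minutes in PBS. Whether its relatives suffer equally is unsettled, and screening ours in buffer avoids having to guess.

She should combine 1 mL of PBS at pH 7.4 with 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO. That deazaflavin still reaches full conversion with this 2% carryover. After sealing and 10 minutes of argon sparging, vials should receive 1, 2, 5 or 15 minutes from a 30 W, 450 nm LED. The short exposures will separate catalysts that all finish eventually. She should quantify the peak against an internal standard, relative to an unlit vial.

The hydrophobic complex can run separately in half DMSO, although that gives it no rank for aqueous use. We recommend shortlisting from the PBS results, then choosing by labelling of carbonic anhydrase, because equal conversion need not give equal labelling.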